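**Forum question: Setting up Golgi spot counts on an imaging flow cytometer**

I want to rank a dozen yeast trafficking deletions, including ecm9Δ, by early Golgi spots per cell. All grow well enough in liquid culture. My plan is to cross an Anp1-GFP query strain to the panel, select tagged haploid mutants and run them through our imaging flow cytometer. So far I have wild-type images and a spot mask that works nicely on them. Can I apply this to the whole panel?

**Best answer**

A spot count reports only compartments that hold enough marker to cross the detection threshold. Anp1 needs retrograde transport to remain in the Golgi, so your deletions could change the count without changing cisterna number. In ecm9Δ, the Golgi has reduced amounts of most glycosyltransferases, Anp1 and Mnn9 among them. Neither more events nor a smaller tag removes that bias.

Your crosses may also lose strains. Although ecm9Δ grows normally, it can be unobtainable with a bulky tag on either protein, probably because it cannot afford weaker mannosylation. Haploid selection might then hand you rare survivors with suppressors or shortened tags.

I would rebuild the query strain as follows.

1. List each mutant's trafficking, glycosylation and wall defects, including calcofluor white or zymolyase sensitivity.
2. Drop markers in those pathways. This includes Vrg4, which feeds GDP-mannose to the mannosyltransferases and so offers no independent check.
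3. Favor a protein already tagged successfully in your mutants. For ecm9Δ, that means Yol107w with C-terminal 3×EGFP. This choice matters more than any mask setting.
4. Build wild-type and mutant strains together, with Sec7-3×mCherry as a construction control. If a mutant accepts the control but rejects a candidate that wild type accepts, change markers. Dissect tetrads from your heterozygous diploids if you want to test lethality.
5. On a microscope, check colocalization with Anp1 in wild type, and compare the marker with late Golgi Sec7 in every background.
6. Export total and within-spot intensity alongside counts. Fewer spots with weaker signal may simply mean marker loss.
7. Confirm each hit by restoring the deleted gene.

Validate each panel member separately, because the evidence comes from ecm9Δ in one background, with lethality inferred only from failed construction. Yol107w's cis specificity and its performance with a red tag also remain unconfirmed.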